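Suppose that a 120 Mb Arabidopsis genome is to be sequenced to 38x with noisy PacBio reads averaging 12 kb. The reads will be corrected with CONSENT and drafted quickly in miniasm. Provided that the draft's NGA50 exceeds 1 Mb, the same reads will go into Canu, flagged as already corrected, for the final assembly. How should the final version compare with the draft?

Success in one program is being used to certify input for another. Such a certificate holds only if the second program is at least as forgiving as the first, and one that ordinarily cleans its own input may be much less so.

Miniasm is the lenient judge here. Canu applies stricter overlap and trimming filters, which probably exclude reads still carrying errors after CONSENT. Anyone assuming that the slower run must be an improvement would discard a good draft for something far worse.

Although experience with real reads is limited, the expectation is an NGA50 of a few tens of kilobases. Roughly a third of the genome may be absent, and as little as a quarter may lie in contigs over 50 kb.

Canu should therefore start from uncorrected reads, which can improve its NGA50 about thirtyfold and restore the expected length. Even then it may trail miniasm, whatever simulations suggest. The draft also needs a rival, since correcting first sometimes costs miniasm contiguity: assemble the raw reads in miniasm and polish them. Choose the final version from these three by NGA50, misassemblies, base accuracy and agreement with the 120 Mb genome size.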